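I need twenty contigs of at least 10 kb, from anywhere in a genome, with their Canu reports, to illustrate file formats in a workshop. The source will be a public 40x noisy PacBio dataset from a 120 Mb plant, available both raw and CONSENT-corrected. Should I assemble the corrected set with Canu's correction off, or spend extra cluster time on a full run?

Sharing unpublished sequence isn't an issue, because the data are public.

The quicker route does splice an outside tool into a pipeline built around its own first stage, and such swaps can cost a lot of output. This one can leave Canu with contigs in the tens of kilobases and a third of the genome missing, probably through its filters rejecting residual errors.

That may well happen here, but it matters only if I need long contigs or particular loci. Even the collapsed assembly should have many more than twenty pieces above 10 kb, and the file formats will be the same. I'll use the corrected set, take the twenty longest contigs and copy out the reports.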